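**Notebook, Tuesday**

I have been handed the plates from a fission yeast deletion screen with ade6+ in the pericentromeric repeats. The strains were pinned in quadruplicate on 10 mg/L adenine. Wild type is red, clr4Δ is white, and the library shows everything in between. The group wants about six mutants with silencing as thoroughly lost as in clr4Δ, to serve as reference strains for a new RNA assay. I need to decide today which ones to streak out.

My first thought is to take the white ones. Is there any reason not to?

Colour causes trouble when a screen reaches into the pinks for partial defects. That class is poor in known silencing genes, perhaps because deletions can change pigment in other ways. If I needed partial defects, I would score growth without adenine in four classes and keep the best two regardless of colour.

But this request is only for a few fully derepressed strains. At that extreme, colour and growth are about equally good, and no pink strain will enter my list. Another round of pinning would cost most of a week for little gain. I will choose from the plates I have.

1. I will check that the controls are clearly red and white, so that I can trust the medium and incubation.
2. I will mark strains that match clr4Δ in all four replicates. The colonies must be well grown, since tiny ones are hard to score.
3. I will streak out about ten, leaving spares for any that fail validation. Established silencing genes get priority because these are meant to be reference strains.
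4. I will confirm that single colonies remain white on low adenine, then verify each deletion by PCR. A library position does not guarantee a genotype.
5. I will measure native centromeric transcripts by our existing RT-qPCR, alongside wild type and clr4Δ. Twice the wild-type level would indicate derepression, but for this job I want levels comparable to clr4Δ.
6. I will freeze the six best confirmed strains and set aside any white strain whose native repeats remain silent.

When I hand them over, I will describe them as strong mutants chosen by colour and confirmed by RNA. The panel makes no claim about genes with milder effects.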